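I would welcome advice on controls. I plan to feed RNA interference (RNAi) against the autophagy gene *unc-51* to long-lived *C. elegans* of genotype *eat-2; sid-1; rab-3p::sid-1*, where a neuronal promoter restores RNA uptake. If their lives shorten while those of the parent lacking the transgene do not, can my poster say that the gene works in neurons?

Most people would lean on that parent comparison, but it only shows that the transgene is required. In your background, the transgene switches on intestinal RNAi as well.

Hatch your strain, the parent and wild type on gut-specific *elt-2* RNAi and empty vector. If yours and wild type are stunted but the parent is not, the gut responds. If only wild type is stunted, late leakage is still possible, so try comparing gut reporter silencing with the parent in aged adults, with autofluorescence controls and enough signal to see a drop. Meanwhile, print "neurons, intestine or both".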